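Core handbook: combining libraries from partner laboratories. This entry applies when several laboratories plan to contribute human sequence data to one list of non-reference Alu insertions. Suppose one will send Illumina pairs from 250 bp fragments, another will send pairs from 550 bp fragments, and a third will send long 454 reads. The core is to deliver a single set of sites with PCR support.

1. Mask 250 bp around reference Alus for the first library and 550 bp for the second. Pairs flanking these elements mimic insertions, judging by inspected alignments, so one small shared pad falls short.

2. Pool the remaining pairs across samples, and require two fragments at each of the 5′ and 3′ breakpoints, so that both ends have support.

3. Accept long split-read calls with one fragment across either breakpoint, and apply no Alu pad. These reads cross the junction directly.

4. Merge calls within 100 bp to avoid double counting, preferring split-read coordinates.

5. Remove all candidates within 200 bp of a 7SL RNA annotation. Such calls are often false, as seen in PCR of gene-interrupting candidates that lacked a matched comparison. RepeatMasker lists 7SL as srpRNA, so step 1 does not cover it. Few candidates are removed, although the number of true insertions lost to these masks is unknown.

6. Run PCR on a random sample and separately on gene-interrupting candidates, since random sampling easily misses a small bad class. Deliver the filtered list with both PCR results.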